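**Study guide: Shared positions**

Separating plasma by size is meant to reveal which protein carries a drug. One fatty-acid-linked oligonucleotide travels in an albumin-sized peak, yet the peak persists when albumin is absent, possibly because other proteins of similar size bind it.

Sizing columns also serve to count subunits. A six-subunit protein can elute like a four-subunit one, because a compact shape or partial dissociation masks its mass. In both examples, position alone leaves identity open.

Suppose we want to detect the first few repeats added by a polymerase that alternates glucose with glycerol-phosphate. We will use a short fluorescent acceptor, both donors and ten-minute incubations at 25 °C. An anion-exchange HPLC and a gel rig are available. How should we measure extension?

HPLC would again leave identity resting on one coordinate.

| Case | Expected | Possibly hidden |
|---|---|---|
| Plasma | Albumin | Another carrier |
| Assembly | Four subunits | Six subunits |
| Polymerase | Acceptor | Short products |

Any overlap would understate activity. In the related galactose polymer, on a PA100 column, the sugar moves short chains earlier and glycerol-phosphate moves them later, nearly cancelling over five or more repeats. For glucose, this is only a suspicion.

Start with 25% PAGE, including unreacted acceptor and no-acceptor controls. Image fluorescence, then stain with Alcian blue and silver. Prepare known short products by successive single-donor reactions, removing enzyme and leftover donor between steps, and run them by both methods. Trust each method only for lengths that it separates from the acceptor.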